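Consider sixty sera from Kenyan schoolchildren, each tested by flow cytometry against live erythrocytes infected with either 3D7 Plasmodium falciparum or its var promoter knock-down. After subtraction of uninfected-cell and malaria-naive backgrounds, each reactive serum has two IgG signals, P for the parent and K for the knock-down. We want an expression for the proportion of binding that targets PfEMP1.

Measure a third signal, T, on mildly trypsinized knock-down cells or, preferably, an untreated matched SBP1 knockout, and calculate (P − T)/P.

To see why, let A be PfEMP1 binding and B be all other binding, so that P = A + B. Suppression appears incomplete, leaving a fraction r of the PfEMP1 signal. If B is unchanged, K = rA + B.

The tempting ratio (P − K)/P therefore equals (1 − r)A/P, an underestimate. Because rA can be about as large as B, K can be twice the true remainder.

We must eliminate rA while preserving B. Deleting SBP1 blocks PfEMP1 delivery to the surface. Alternatively, incubate intact cells with 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, inhibit, wash and stain alongside mock-treated lines. This dose generally cleaves PfEMP1 but reportedly spares RIFINs, which 1 mg/mL cleaves. Then T ≈ B, giving **A/P ≈ (P − T)/P**.

These assumptions are only lightly tested and fail for trypsin-resistant PfEMP1. Look for a plateau across 0, 5 and 10 µg/mL, and blot for intact RIFIN and STEVOR.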